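A hurried buyer might assume that defatted albumin, being cleaner, makes the better template for fluorescent gold clusters. It actually gives slightly dimmer ones. Ordinary albumin carries fatty acids that improve emission, probably by making the clusters' surroundings stiffer or less polar.

Similarly, a wrong species name need not mean a poor bacterial identification panel. The software may require a separate oxidase test, and *Stenotrophomonas maltophilia* can read positive with one manufacturer's product and negative with another's, for unknown reasons.

In both cases, a shared name conceals a difference between sources.

**Exercise**

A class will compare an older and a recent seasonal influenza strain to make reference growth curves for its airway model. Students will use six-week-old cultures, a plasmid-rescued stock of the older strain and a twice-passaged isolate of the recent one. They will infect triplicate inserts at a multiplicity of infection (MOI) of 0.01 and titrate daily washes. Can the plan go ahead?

**Solution**

The things being compared differ in preparation as well as identity. When those change together, an effect of manufacture is easily assigned to the thing itself.

The strain name corresponds to "albumin" or "oxidase test", and passage or rescue to the grade or manufacturer. The counterpart of the fatty acids is probably defective interfering particles, which escape titration and hinder intact virus. Students might thus record the recent strain as a poor grower. Unlike the albumin, however, these stocks can be examined simply by dilution, since fewer cells then receive both kinds of particle.

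The plan needs revising. Limited influenza evidence shows that 0.01 is not reliably dilute enough: a twice-passaged isolate can fall behind at 0.01 and 0.1 but equal a rescued virus at 0.001. Use all three doses in one batch, with at least three inserts per condition. Make 0.001 primary, confirm that it infects every insert, and attribute a deficit found only above it provisionally to the stock.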